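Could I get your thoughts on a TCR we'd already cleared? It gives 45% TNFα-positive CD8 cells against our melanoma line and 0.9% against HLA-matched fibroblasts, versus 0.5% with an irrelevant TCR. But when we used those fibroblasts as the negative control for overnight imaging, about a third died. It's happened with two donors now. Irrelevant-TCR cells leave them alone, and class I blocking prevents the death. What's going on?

Your TCR is most likely recognizing a low-level peptide-HLA complex on those fibroblasts, and I'd treat it as uncleared. Degranulation and killing need less stimulation than cytokine production, so TNFα can be strong against tumor yet barely above background on normal cells the TCR also recognizes. Killing accumulates overnight too, so 0.9% TNFα is compatible with losing a third of the targets. IFNγ released during coculture may also increase presentation. Two donors, the irrelevant TCR and class I blocking make an artifact unlikely.

The candidates, in my order of likelihood, are:

- The TCR cross-reacts with another self peptide on the intended HLA. Killing would survive knockout of the target gene but disappear without the restricting allele. An alanine or full substitution scan, followed by a proteome search, can identify candidates.
- The fibroblasts express a little of the real antigen. Check by qPCR, with and without IFNγ. Target knockout would abolish killing, making this a question of therapeutic window.
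- The TCR recognizes another class I allele, if the match covers only the restricting one. Get four-digit typing and test lines sharing individual alleles, since this might be manageable by excluding patients.
- Mispaired chains create a new specificity. This is less likely across two donors, and endogenous TRAC and TRBC knockout should remove it.

The most informative next experiment is to knock out the target gene and restricting allele separately in the fibroblasts, then repeat the imaging alongside two or three other fibroblast donors. Use 1:1, 3:1 and 10:1 ratios for 48 hours, with and without overnight IFNγ pretreatment. Include the irrelevant TCR, peptide-pulsed fibroblasts and an isotype control for blocking. An allele-specific blocking antibody, if available, is quicker than the HLA knockout. Stain parallel wells for CD107a alongside TNFα at five hours, adding anti-CD107a at the start and brefeldin A plus monensin after an hour. CD107a reproducibly three standard deviations above the negative controls counts as recognition even without TNFα. CD137 at 24 hours also often catches responses TNFα misses.

If it is self-peptide cross-reactivity, I'd move to a backup receptor, or re-engineer and rescreen this one. Any other TCR cleared on cytokine staining alone should get CD107a and the overnight killing assay too, and I'd include both in future counterscreens.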